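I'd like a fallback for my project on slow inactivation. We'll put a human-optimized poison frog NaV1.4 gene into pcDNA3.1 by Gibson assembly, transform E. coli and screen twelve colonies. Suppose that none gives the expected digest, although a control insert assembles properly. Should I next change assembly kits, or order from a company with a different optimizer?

A colony reflects both what you built and what the cells could live with. Where an intact product hampers growth, even perfect construction can yield mostly damaged survivors, and changing tools leaves that pressure in place.

Your gene is known to rearrange after routine optimization, probably because features troublesome to bacteria persist or are newly introduced. You could thus waste weeks blaming the assembly. Another optimizer would still be aiming at expression, so it might cost you a second gene for nothing.

Screen more colonies in a strain for unstable DNA at 30 °C, which is cheap but may fail, and prepare a redesign meanwhile. If independent clones keep rearranging, order it. The approach that works for this channel keeps the protein and maximizes the DNA's difference from the native gene. Where synonyms are equally distant, move away from your failed version. Eliminate new repeats and promoter-like motifs, forbid further optimization, and fully sequence the plasmid after regrowth.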